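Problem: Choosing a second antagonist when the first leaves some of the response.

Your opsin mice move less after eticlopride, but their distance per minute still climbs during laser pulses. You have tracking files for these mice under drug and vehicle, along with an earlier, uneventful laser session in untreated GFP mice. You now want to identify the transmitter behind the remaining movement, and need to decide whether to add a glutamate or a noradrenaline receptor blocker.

Action: Establish that the remainder requires the opsin before choosing either blocker. Drugged mice may react to light that untreated mice ignore, so your GFP session cannot settle this. You could spend a whole cohort studying the pharmacology of a response to flashes.

1. Test GFP and opsin mice under both eticlopride and vehicle, with identical off, on, off timing, power and previous exposure.
2. Express each response as light-on minus baseline distance per minute, without converting to percentages.
3. Compare the GFP responses between treatments. The artefact has been little studied, and this shows whether your setup produces it.
4. Under eticlopride, subtract the mean GFP response from the mean opsin response and obtain a confidence interval. This is the remainder that a second blocker would need to explain.

Proceed if the remainder is reliably positive, and give the GFP mice every new drug combination too. If both groups climb and the interval is wide, improve precision first. You have not yet shown either a second pathway or a complete block.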